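A biochemist making a protein in cell lysate naturally assumes that the lysate only builds it. However, its enzymes can also attach phosphates. In a later degradation assay, that head start can help the protein reach a heavily phosphorylated, protected form, so too little of it appears degradable.

We tell users of our hydrogenation service about this because any medium chosen for one purpose may also modify the product, with consequences that surface a step later.

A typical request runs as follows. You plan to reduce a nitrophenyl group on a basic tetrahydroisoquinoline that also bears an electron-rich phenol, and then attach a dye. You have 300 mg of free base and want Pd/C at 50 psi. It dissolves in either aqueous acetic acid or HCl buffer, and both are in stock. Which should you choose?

The acid is there only to dissolve the compound, yet it shares the vessel with an active catalyst and a readily substituted ring. Like the lysate, it could leave something on the product. If it did, you would have less of the desired amine than you thought, and the dye could label two compounds.

The reason to suspect HCl in particular is that 7′-nitronaltrindole, a phenolic morphinan, can give a monochlorinated amine under these conditions, probably substituted on its phenol ring. The mechanism is unknown and the evidence covers one substrate, so for yours this is a risk to check.

Unwanted phosphates can be taken off with an enzyme, but here prevention is simpler. Choose acetic acid and keep the starting material as the free base. Request positive-ion LC-MS of the crude, especially for any batch made in HCl. Before assuming over-reduction, look for a separately eluting species 33.96 above your amine, with an isotope peak two units higher at one-third the intensity. Remove it, if present, before adding dye.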